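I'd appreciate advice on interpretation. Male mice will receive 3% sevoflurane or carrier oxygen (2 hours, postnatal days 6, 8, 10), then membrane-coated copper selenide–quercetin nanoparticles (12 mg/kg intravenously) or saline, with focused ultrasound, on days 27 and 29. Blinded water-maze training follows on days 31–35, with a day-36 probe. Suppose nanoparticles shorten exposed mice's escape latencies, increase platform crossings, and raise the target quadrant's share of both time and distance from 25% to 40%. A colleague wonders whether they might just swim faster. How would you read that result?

Faster swimming could shorten escape latency and add platform crossings, because a longer path passes any location more often. It cannot readily explain the quadrant shares. A mouse searching without spatial knowledge puts about 25% of its time and path in each quadrant at any speed. Lingering could inflate the time share, but reaching 40% of distance requires a change in where the mouse swims.

The maze was developed for adult rats and assumes capable swimmers that see the cues and want to escape. Young mice chill faster and are more prone to floating and wall-hugging, so treatment might alter engagement with the task. However, mice aged about five weeks can learn it, and these groups share the same age and ultrasound handling. Merely abandoning the wall or floating less would not favour one quadrant without knowledge of the platform's position.

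The result is best read as improved spatial learning and memory in the sevoflurane-exposed mice, from chance searching to a clear target preference. Tracked swim speed and training path length can show whether speed contributed to the latency and crossing changes, but even a real speed difference would leave the quadrant finding standing.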